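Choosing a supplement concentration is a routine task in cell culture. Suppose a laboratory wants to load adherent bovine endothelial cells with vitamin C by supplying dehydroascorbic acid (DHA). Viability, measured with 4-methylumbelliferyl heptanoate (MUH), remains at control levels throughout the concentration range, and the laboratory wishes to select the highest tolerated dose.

Check the unchanged readings against a second measure before choosing a dose. Immediately after reading MUH, fix the same wells, stain their protein with sulforhodamine B, and count cells in parallel wells. Express each assay as 100 × (treated − blank)/(untreated − blank). If protein and counts fall together, let them decide. MUH reflects total esterase activity, which need not follow cell number. In glioblastoma cells given DHA, it can overlook a protein deficit approaching half. Whether endothelial cells behave similarly is uncertain, and this comparison will tell you.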